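Seeing many tagged amygdala neurons after both saline and painful formalin injections, a hasty reader might decide that pain adds little. But when tagging starts early, it also captures the mouse's response to handling and the needle. The saline injection is itself a stimulus.

Likewise, a drug might seem unable to suppress sudden behavioural arrests in narcoleptic mice. Yet implanting a brainstem tube and infusing vehicle can nearly abolish the arrests, possibly through stress, leaving little to suppress. In both cases, the control moves the outcome towards the treatment's, narrowing the gap.

**Exercise**

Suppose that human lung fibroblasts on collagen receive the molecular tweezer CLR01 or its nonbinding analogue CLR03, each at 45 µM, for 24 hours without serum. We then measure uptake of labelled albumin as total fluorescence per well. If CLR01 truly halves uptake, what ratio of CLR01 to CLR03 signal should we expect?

**Solution**

The ratio is 0.5 only if the control does nothing. Like the injection and the infusion, CLR03 is an intervention, and any cells it removes will lower fluorescence, just as inhibition does. If it removed 30%, the ratio would be about 0.5/0.7, or 0.71, suggesting only 29% inhibition.

There is reason to suspect such an error. In serum-free foreskin fibroblasts, CLR03 reduces 24-hour viability above 16.7 µM, while CLR01 does not up to 50 µM. Lung cells need their own limits.

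Titrate both compounds under the assay conditions, using the metabolic MTT test and nuclear counts, and require 90% of vehicle values. Compare the compounds at equal doses that both pass, perhaps 5 and 15 µM. If only CLR01 passes at 45 µM, compare it with vehicle and report specificity at that dose as untested.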